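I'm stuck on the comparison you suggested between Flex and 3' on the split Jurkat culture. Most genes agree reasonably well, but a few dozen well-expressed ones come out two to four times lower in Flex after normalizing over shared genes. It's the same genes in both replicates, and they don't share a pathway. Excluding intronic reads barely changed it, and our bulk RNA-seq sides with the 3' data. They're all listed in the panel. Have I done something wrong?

Probably not. A reproducible two to four fold shortfall in a few dozen unrelated genes most likely reflects uneven probes. Flex sums about three probe pairs per gene, but they can differ more than a hundredfold, even in abundant genes. A gene carried by one probe could read about threefold lower than one with three good ones. Bulk agreeing with 3' supports that, and you've already ruled out introns.

The quickest check is to open the probe set CSV and the per-probe counts in raw_probe_bc_matrix.h5. Take each probe's mean across real cells from both replicates, including zeros, and divide by the highest mean for that gene. Count probes at 0.2 or above as working, also trying 0.1 and 0.3 since the cutoff is a rule of thumb. Weak probes are common, so ask whether these genes have fewer working ones than well-behaved genes of similar abundance. Some genes also have fewer pairs by design, and being listed doesn't mean that every probe is counted. If probes were excluded for predicted off-target binding, you can rerun Cell Ranger with filter-probes set to false as a diagnostic, though the extra counts may be less specific.

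For probes that contribute almost nothing, look at their target sites in your bulk alignments. Missing coverage suggests that Jurkat uses an isoform lacking that site. A variant near the ligation junction can also cut the signal, which is plausible in such a heavily mutated line. If the sites are expressed and match, poor accessibility, hybridization or ligation is plausible, and there's little to fix at the bench.

You can also try averaging only the working probes for every gene in each cell, using one probe list for both replicates, then normalizing. This isn't guaranteed to be more accurate, so check whether it improves agreement with 3' and bulk, and keep the sums for models that need integer counts.

For comparisons within Flex, keep these genes and their default sums, because a constant efficiency factor largely cancels out of fold changes. The exception is when samples differ in genotype or splicing at the probe site. Across platforms, compare fold changes or flag these genes, and avoid reading Flex counts as absolute abundance. If one is essential, measure it by RT-qPCR or add custom probes against a well-covered exon.

I wouldn't repeat the experiment. Save the gene list with the probe set version, since many of the same genes are likely to read low next time.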